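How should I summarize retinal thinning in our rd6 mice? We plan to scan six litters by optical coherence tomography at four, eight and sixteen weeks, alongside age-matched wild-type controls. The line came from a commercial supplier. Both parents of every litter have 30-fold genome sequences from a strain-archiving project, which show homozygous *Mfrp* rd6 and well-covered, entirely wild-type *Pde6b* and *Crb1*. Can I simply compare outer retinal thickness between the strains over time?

Most people would start by plotting thickness against age for each strain and comparing the curves, and that is the right approach for your mice.

That comparison misleads when a purchased rd6 colony also carries *Pde6b* rd10. The mutation sits in exon 13, so the usual rd1 test, aimed at exon 7, passes over it. When two carriers mate, about a quarter of their pups are homozygous and lose the outer nuclear layer by six weeks. Averaging those pups in makes MFRP loss look worse than it is.

Your parental genomes already settle this. They cover *Pde6b* well, exon 13 included, and show only wild-type sequence, so none of these parents has rd10 to pass on. You need no further genotyping or extra scanning session.

Measure at the same distances from the optic nerve each time, and average the two eyes of each mouse. Fit strain, age and their interaction, allowing for litter and repeated measurements. Then report the difference between the curves as your rd6 thinning time course.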